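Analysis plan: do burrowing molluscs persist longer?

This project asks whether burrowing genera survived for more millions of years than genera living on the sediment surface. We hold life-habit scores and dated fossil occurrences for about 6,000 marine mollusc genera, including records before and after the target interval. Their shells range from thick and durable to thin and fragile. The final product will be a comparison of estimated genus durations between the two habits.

Estimated durations depend on preservation rates, because poorer preservation implies longer unseen extensions of each range. Those rates must be secured first.

The dataset requires PyRate's Gibbs sampler, which we will run without Gamma heterogeneity (-mG). Adding it to accommodate shell durability could leave each replicate looking converged at a different preservation level, and the durations would inherit the error.

We will prepare ten datasets with ages randomised by collection, select a preservation model through -PPmodeltest, and specify -pP 1.5 0. Runs will start at 10 million iterations with 10% burn-in and be lengthened until effective sample sizes all pass 200. No durations will be calculated until the preservation curves have been superimposed and any large disagreement investigated with independent chains on fixed ages. A subset will also be run under Metropolis-Hastings, which should give almost identical times.

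We will then extract mean times with -ginput, subtract extinction age from origination age, and compare habits within each replicate. Our model ignores lineage differences in preservation, which could track habit, so we will repeat the comparison on smaller subsets using Metropolis-Hastings with -mG.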